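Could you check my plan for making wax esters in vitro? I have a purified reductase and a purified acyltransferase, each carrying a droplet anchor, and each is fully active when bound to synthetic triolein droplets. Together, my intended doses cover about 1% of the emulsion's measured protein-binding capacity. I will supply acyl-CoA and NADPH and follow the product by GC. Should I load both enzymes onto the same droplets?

Yes, load both together and run your GC time course. Anchoring several enzymes can backfire when they compete for scarce droplet surface, as appears to happen in cells, and that calls for screening one anchor at a time. Your enzymes leave about 99% of the binding capacity free, and both work when bound, so that screen is unnecessary. Findings on co-anchoring vary between labs, so check the pair against the best singly anchored version if you ever approach full coverage. At these doses, simply adjust the enzyme ratio for the best yield.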